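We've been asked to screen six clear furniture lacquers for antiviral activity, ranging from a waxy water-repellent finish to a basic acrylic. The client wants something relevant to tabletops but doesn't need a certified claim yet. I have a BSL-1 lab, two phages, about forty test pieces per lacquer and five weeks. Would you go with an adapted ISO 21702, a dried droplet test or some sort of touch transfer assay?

I'd use the dried droplet test, since it resembles tabletop contamination and fits your numbers.

1. Spend week one checking recovery from fully cured pieces, and spike washings from uninoculated ones to confirm leachates don't suppress plaques.
2. Apply 10 µL containing about 10⁶ PFU with 0.3 g/L BSA, at room temperature and 50% humidity. Ideally use one enveloped and one non-enveloped phage.
3. Sample duplicates at zero, two and 24 hours (six for phi6) in three runs. With both phages, that takes 36 pieces per lacquer.
4. Elute in SCDLP, if your phages tolerate it, and report log reductions against an inert control.

Record drying times and PFU per wetted mm², because droplets will bead on wax and denser deposits can stay infectious longer. Spreading counts on real tabletops, so keep drops identical, but before crediting a winner's chemistry, retest it against the control at matched PFU per mm².

Adapted ISO 21702 equalises contact area and suits finalists heading for certification, while touch transfer is too variable for screening.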